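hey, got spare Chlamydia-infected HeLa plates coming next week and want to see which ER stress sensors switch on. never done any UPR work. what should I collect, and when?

Collect RNA and protein at about 1, 12, 24, 36 and 48 hours after infection, each with a time-matched mock. That assumes C. trachomatis, and if plates are short, I'd keep 24 and 36 hours. For a positive control, give uninfected cells 0.5 µM thapsigargin for four to six hours.

One well of a six-well plate is enough for each lysate. Put RNA samples straight into TRIzol or kit lysis buffer. For protein, lyse directly in 8 M urea or hot SDS buffer, because the chlamydial protease CPAF keeps cutting host proteins in ordinary lysates and creates convincing artefacts. Include phosphatase inhibitors. Freeze everything at minus 80°C, and follow your lab's containment and inactivation procedures.

There are three sensors, and qPCR is the easiest first look. Use spliced XBP1 and its target DNAJB9 for IRE1, CHOP and TRIB3 for PERK, and HSPA5 and HERPUD1 as indicators of ATF6. Normalise to two human reference genes, since bacterial RNA builds up as infection proceeds.

If CHOP rises, blot for PERK's mobility shift and phospho/total eIF2α, because amino acid starvation can induce it without PERK. If splicing stays flat, IRE1 could still be signalling through its kinase. That may not happen with Chlamydia, so check phospho/total IRE1, which can peak early, before calling it inactive. If that rises, report it separately from splicing and blot for RTCB, the ligase that splicing needs. I'd skip ATF6 blots initially, as the antibodies are troublesome.

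Photograph the inclusions before each harvest from 24 hours on, aiming for at least 70% infected cells, and avoid overgrown cultures or exhausted medium, which cause stress themselves. Repeat anything promising in three independent infections.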